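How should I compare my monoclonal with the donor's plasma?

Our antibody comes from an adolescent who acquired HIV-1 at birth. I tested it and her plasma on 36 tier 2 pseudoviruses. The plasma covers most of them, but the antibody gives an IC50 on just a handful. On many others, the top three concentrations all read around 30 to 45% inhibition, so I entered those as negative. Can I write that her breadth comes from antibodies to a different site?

Best answer: Not yet, because those negatives may be your match. Steady inhibition across the top doses suggests that the antibody neutralizes a fraction of each virus population and leaves the rest. Such curves never reach 50%, however much you add. Counting IC50s erases that activity and makes a second specificity seem necessary.

Refit your data as y = T/[1 + (m/c)^h], with y as percent inhibition, c as concentration, m as midpoint and h as slope. Leave the top, T, unconstrained. If several tops really are near or under 50%, switch every virus, including those with an IC50, to the concentration giving 20% absolute inhibition:

IC20 = m × [20/(T − 20)]^(1/h)

Mark a virus sensitive when T is over 20 and repeat runs show dose-dependent inhibition reaching 20% within your tested range.

Next, check that threshold in your own assay, since experience with it is slim. Put an unrelated antibody through the identical panel and dilution series, and expect no IC20 values. Include weakly neutralizing antibodies, which should stay narrow. If control noise crosses 20%, move the cutoff above that noise. Never pick the cutoff that agrees best with plasma.

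Now tabulate antibody calls against plasma calls, taking an ID50 above 100, for example, as positive. Calculate Spearman's correlation between IC20 and ID50, giving all resistant viruses the same least potent rank. Overlapping calls and a strong negative correlation support a common specificity, even with poor IC50 coverage. The sign is negative because sensitive viruses need less antibody and are neutralized by more dilute plasma. Confirm by checking that antibody-resistant epitope mutants also become less sensitive to her plasma.

Publish the maximum inhibition per virus alongside IC20, IC50 and IC80 breadth. Make clear that your antibody alone cannot produce plasma ID50s where it stalls below 50%. More potent members of its lineage are a plausible but unproven source, and IC20 breadth is no evidence of protection.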